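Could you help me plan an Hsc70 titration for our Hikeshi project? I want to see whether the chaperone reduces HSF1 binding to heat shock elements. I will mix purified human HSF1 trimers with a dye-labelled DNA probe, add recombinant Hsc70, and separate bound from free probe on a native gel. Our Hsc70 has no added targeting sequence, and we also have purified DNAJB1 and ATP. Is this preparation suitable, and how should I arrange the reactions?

Your preparation is suitable. Targeting matters in unstressed HeLa cells lacking the import carrier Hikeshi, where EGFP-Hsc70 increases an HSF1 luciferase signal unless a nuclear localization signal takes it into the nucleus, in which case the signal drops strongly. Your proteins will meet in a tube. They have no nuclear envelope between them, and the gel reports DNA binding without any luciferase for the chaperone to act on.

1. Titrate HSF1 against a fixed amount of probe. Choose a concentration that shifts roughly half of it, because saturating HSF1 can conceal a loss of binding activity.

2. Confirm that the band is specific. Excess unlabelled heat shock element should compete it away, while unrelated DNA should leave it largely intact.

3. Form the complex in a buffer containing potassium, magnesium and ATP. Add a fixed amount of DNAJB1, which helps Hsc70 engage its clients.

4. Add Hsc70 in a twofold series extending into the low micromolar range. Balance the storage buffer so that all tubes contain the same salt and glycerol.

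5. Include probe alone, HSF1 alone, HSF1 with only DNAJB1, and the chaperones without HSF1. Repeat the highest Hsc70 dose without ATP to see whether any effect requires nucleotide.

6. Incubate every tube for the same time at the same temperature, then run the gel cold and image it below detector saturation.

7. For each lane, divide the shifted signal by the sum of shifted and free signal. Inspect the wells too, since trapped aggregates can make a band disappear without releasing probe.

8. Repeat with independently assembled reactions and plot the bound fraction against Hsc70 concentration.

Use the Hsc70 you already have, and read a reproducible, dose-dependent return of free probe as inhibition of HSF1 DNA binding.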